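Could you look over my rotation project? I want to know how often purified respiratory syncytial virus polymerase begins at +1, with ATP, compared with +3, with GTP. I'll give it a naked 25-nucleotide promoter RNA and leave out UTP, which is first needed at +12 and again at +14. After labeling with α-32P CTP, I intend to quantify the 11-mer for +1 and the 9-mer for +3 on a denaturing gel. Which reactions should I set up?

Add a reaction that tells you how the 11-mer begins. Under UTP omission, this polymerase makes some +3 RNA as long as the +1 product, so your count could be wrong by the whole band. Escape from +12 to +14 would be the likeliest route, though slippage is possible.

Mix about 10 µCi of γ-32P GTP, 50 µM unlabeled GTP, 1 mM ATP, 1 mM CTP and 2 µM template with enzyme in 50 µl. Leave out UTP and don't use phosphatase. Run your α-labeled reaction at those same concentrations, as reducing GTP could shift the starts. Add a four-nucleotide lane to recognize premature termination and a dead-enzyme lane to catch labeling without synthesis.

A γ-labeled 11-mer contains +3 RNA, though +1 RNA may be there too. Before trusting a blank, use the α-labeled 11-mer to 9-mer ratio to work out what exposure would reveal the label. If the position stays blank at that exposure, assign it to +1. If it doesn't, present your +1 percentage as an upper limit.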